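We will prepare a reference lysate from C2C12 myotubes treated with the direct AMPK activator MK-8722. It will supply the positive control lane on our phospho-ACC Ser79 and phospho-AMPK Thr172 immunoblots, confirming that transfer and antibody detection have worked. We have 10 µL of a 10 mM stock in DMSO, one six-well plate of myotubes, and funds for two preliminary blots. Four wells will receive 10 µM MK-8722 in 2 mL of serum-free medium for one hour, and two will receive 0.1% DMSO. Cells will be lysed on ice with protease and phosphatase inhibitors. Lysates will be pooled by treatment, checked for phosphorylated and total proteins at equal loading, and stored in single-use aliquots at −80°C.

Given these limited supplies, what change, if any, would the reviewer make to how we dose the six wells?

Each treated well needs 2 µL of the 10 mM stock to reach 10 µM in 2 mL. Four wells therefore use 8 µL, leaving 2 µL to cover what stays in the tube and tips. The resulting DMSO concentration is 0.1%, which matches the vehicle wells.

Little is likely to keep the compound from reaching AMPK. There is no serum protein to bind it, and although some may stick to plastic or partition into membranes, 10 µM is well above what such a potent activator should need. One hour leaves little opportunity for metabolic loss, and MK-8722 needs no conversion to an active form. Once the medium is removed, the phosphorylation could reverse, but cold lysis with phosphatase inhibitors addresses that, and single-use aliquots avoid further loss through repeated thawing.

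Serum withdrawal could raise basal AMPK activity and narrow the difference from vehicle. The Thr172 response may also be smaller than the ACC response, because part of the drug's action is allosteric and needs no additional phosphorylation of AMPK. These points would matter in a study of the size of the response. Here the lysate only has to give dependable bands showing that transfer and detection worked, and the preliminary blots will establish whether it does.

A dose series or time course would divide the plate into small, unlike lysates and spend those blots on an optimisation the purpose does not require. Treating all six wells at this dose and volume would take more stock than is available and remove the vehicle comparison that helps identify the responsive bands. Reducing the volume would save compound, but there is no second plate to use it on.

I am confident of a strong phospho-ACC band and reasonably confident of a usable phospho-AMPK band. I would make no change, and the authors should dose the six wells as proposed.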